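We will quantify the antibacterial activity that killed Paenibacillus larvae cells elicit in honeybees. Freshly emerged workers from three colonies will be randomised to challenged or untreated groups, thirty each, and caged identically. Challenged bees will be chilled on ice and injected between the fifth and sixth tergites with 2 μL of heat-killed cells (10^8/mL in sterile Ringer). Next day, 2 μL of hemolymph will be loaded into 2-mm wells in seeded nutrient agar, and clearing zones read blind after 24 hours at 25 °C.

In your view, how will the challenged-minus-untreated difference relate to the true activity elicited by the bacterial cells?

Your clearing zones will respond to any diffusible substance in the hemolymph that inhibits the seeded organism, including antimicrobial peptides and lysozyme. They cannot tell you what triggered its production. Subtracting untreated bees removes constitutive activity and the effects of caging, but your challenged bees also receive chilling, a puncture and 2 μL of Ringer.

Consider what you would see if the killed cells did nothing. Wounding itself induces antimicrobial peptides in honeybees, and the needle can carry cuticle microbes inside. The injected volume is also substantial, roughly a tenth of a bee's hemolymph. Next-day sampling falls within the period when this response can persist, so you could get larger zones with no contribution from P. larvae. To be negligible, the injury response would have to be small beside the bacterial one. Your dose of about 200,000 cells may well add a stronger response, but injury could readily supply a sizeable share of the total.

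Dilution by the Ringer could act in the opposite direction, but that modest effect has a day to subside and is unlikely to cancel peptide induction.

I expect challenged minus untreated to overestimate the activity elicited by the cells, by an amount this design cannot determine. Add a randomised group from each colony that is chilled and injected identically with 2 μL of sterile Ringer. Challenged minus Ringer then estimates what the cells add, while Ringer minus untreated measures the procedure. Convert zones to activity against a standard curve before subtracting, since diameter is not linear in concentration.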